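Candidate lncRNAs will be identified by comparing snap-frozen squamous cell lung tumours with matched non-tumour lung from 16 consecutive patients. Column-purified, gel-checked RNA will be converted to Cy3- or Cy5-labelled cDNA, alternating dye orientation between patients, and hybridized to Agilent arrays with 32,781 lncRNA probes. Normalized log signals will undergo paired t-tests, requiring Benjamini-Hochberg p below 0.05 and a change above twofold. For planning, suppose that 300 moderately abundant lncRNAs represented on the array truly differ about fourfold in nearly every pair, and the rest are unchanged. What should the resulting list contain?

A fourfold change is 2 units on the log2 scale. Taking a rough standard deviation of 1 for the paired differences, 16 pairs give a standard error of 0.25 and a t statistic near 8. With about 300 discoveries among 32,781 probes, the Benjamini-Hochberg cutoff will be a raw p of roughly 0.0005, corresponding to a t of about 4.5. Almost every true change should clear it.

Could the array itself, or this particular set of patients, generate the list? Dye bias would have to follow tissue type, and alternating the orientation prevents that. Moderately abundant transcripts sit well above background, and even if the array compressed fourfold to threefold, they would generally pass the twofold filter. Pairing removes baseline differences between people, and a shift seen in nearly all of 16 consecutive patients is very unlikely to be a sampling accident. Neither consideration materially alters the expected result.

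The significance threshold alone would admit roughly 15 false positives. Most would be probes with small, chance differences, so requiring a twofold change as well should remove nearly all of them.

The list should therefore contain close to 300 lncRNAs, comprising nearly all the truly altered ones, with the correct direction of change and at most a handful of false entries. It will be read as a reliable set of candidates that differ between squamous tumours and matched lung.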